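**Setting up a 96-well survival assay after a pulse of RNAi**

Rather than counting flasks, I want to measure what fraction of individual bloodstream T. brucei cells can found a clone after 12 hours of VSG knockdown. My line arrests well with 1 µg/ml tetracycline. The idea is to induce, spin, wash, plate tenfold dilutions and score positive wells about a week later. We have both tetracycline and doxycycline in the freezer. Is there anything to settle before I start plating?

Settle the inducer first. An empty well looks the same whether its cell was irreversibly damaged during the pulse or kept under knockdown by residual drug. Your dose is hundreds of times what VSG arrest is likely to need, and dilution during plating does not guarantee that induction ends promptly.

Take the doxycycline and start near 300 pg/ml. With tetracycline-free serum, run growth curves at 0, 30, 100, 300, 1,000 and 3,000 pg/ml beside your present condition. Keep the smallest dose that gives full arrest every time. Despite the drug's potency, that little can be washed away well enough for cells to recover. Tetracycline sounds easier to remove, but takes around 2 ng/ml and is said to be more erratic. That claim is unquantified and rests on one line, so check your own repeats.

After the pulse, wash in 20 ml of medium and plate with selection drugs, alongside washed, uninduced cells. Cloning efficiency is −ln(fraction of empty wells) divided by cells plated per well. Report it relative to the control. Finally, confirm that recovered clones still arrest with 1 µg/ml tetracycline, since RNAi escapers also fill wells.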